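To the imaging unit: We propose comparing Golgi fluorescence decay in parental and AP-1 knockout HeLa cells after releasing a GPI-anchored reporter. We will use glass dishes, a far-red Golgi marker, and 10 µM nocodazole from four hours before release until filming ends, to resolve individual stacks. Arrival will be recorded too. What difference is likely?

From the unit: Deleting one component and watching only the outcome can mislead if another route remains open. Plant mutants with impaired cell-to-cell RNA movement, for example, still show the RNA's bleaching effect, probably because sap and other channels deliver it. AP-1 knockouts similarly hide their defect by emptying the Golgi through apparently unsorted tubules.

Those tubules need microtubules, which your preparation already removes. Under these conditions, decay does reveal the defect, so proceed as planned. Mask all stacks, image for two hours and fit from the peak. Expect time constants of roughly a quarter of an hour in parental cells and nearly double that in knockouts, reflecting AP-1's role in microtubule-independent export.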